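A dried blood spot left overnight in hot guanidine gives more human DNA, yet scarce malaria parasite DNA can become undetectable. Nobody knows why. An hour or two of lysis recovers the parasite target far better.

My other reading concerned bacteria broken by ultrasound to make a protein-synthesizing extract. At twice the best energy the extract loses activity, possibly through released debris. Both treatments are necessary, and both defeat their purpose when overdone.

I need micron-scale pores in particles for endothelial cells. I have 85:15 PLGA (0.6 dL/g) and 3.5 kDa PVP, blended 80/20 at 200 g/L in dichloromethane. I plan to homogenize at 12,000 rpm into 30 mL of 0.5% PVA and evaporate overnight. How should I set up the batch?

My equivalent of lysis time or ultrasound energy is how quickly the bath draws out solvent. I could push that hard by using very little oil, hoping to trap the PVP, but I would get pores too fine for my purpose, perhaps because its domains freeze before growing.

The readings cannot locate the optimum. For this blend, pores are known to be submicron at 1% oil to water, micron-scale at 2–2.5%, and small or absent from 3%. Staying below dichloromethane saturation, about 1–1.5%, therefore undershoots. I will inject 0.6 mL, homogenize for one minute, and examine washed particles by SEM. If pores are fine, I will compare 1.5%, 2%, 2.5% and 3% before altering anything else.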